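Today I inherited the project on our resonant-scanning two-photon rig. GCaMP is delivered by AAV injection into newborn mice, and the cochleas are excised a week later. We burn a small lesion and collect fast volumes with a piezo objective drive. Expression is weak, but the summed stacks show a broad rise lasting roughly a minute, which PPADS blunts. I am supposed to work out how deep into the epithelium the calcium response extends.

I need to know what these volumes look like with no GCaMP in them. Injured cochlear tissue can brighten by itself under two-photon excitation, with similar timing and PPADS sensitivity, so neither feature identifies calcium. Viral delivery and faster scanning would not remove a change in the tissue's optics. The evidence for this effect is narrow, so I must measure it here.

I will lesion several uninjected littermates, as any one might stay dark. The opposite ear is a poor blank because vector can reach it. Age, turn, lesion size, gain, depths and power at each plane must all match.

Summing stacks blurs cell boundaries, so I will work plane by plane, with GFP staining to identify transduced cells. After subtracting quiet background, I will calculate ΔF against the 30 seconds before injury. I cannot rely on ΔF/F₀ alone when the blanks have such low baselines.

A plane counts as showing calcium only if its signal fits transduced cells and clearly beats the blanks at that depth. The PPADS reduction must beat theirs too.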